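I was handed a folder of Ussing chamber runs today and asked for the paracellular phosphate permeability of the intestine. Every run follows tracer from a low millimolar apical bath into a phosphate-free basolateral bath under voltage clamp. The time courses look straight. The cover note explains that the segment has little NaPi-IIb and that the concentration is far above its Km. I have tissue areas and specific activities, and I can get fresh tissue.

I could divide flux by concentration this afternoon, but that would assume the carrier contributes almost nothing. Do I know that? Being far above Km means it has reached its ceiling, and I have no idea whether diffusion is larger or smaller than that ceiling. Low expression doesn't settle the comparison either. A steadily working carrier would also give straight lines under clamp.

What distinguishes diffusion is that it has no preferred direction at zero voltage. So I need matched pieces run both ways, with the same concentration C and the tracer moved together to the opposite bath.

I'll put a confidence interval on absorptive over reverse flux, Jab/Jba. If it sits tightly around one, the simple division stands. If Jab is higher, I'll report Jab − Jba as active flux and Jba/C as passive permeability, noting that damaged edges or secretion would inflate the latter. Should the carrier dominate, my shortcut would have been more than twofold too high.

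For now, the folder supports only an apparent total permeability.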